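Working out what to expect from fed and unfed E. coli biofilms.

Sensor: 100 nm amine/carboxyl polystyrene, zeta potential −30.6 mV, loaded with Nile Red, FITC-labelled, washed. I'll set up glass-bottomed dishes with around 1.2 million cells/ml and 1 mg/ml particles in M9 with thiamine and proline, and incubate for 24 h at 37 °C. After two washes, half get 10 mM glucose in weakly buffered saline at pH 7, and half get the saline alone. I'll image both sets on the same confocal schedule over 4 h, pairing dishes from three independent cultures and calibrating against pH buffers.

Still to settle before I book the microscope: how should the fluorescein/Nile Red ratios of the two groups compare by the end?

Given glucose, E. coli releases acids through overflow metabolism and, where oxygen runs short, fermentation. A 10 mM supply can yield millimolar acid, enough to lower the pH of weakly buffered saline. Fluorescein dims as it is protonated, while Nile Red inside the particles stays largely unchanged.

This requires the cells to remain active after a day with the particles. Membrane damage from polystyrene is mainly associated with strongly cationic surfaces, whereas yours are net negative at −30.6 mV despite their amine groups, and have been washed. Toxicity would have to disable most of the population to erase the response over four hours, which is unlikely. Modest growth inhibition would affect both groups and merely slow acidification.

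Repeated scanning could also lower the ratio by bleaching fluorescein. Both groups receive the same exposure, however, so ordinary bleaching would add a similar drift to each, visible in the unfed dishes, without removing the difference.

Expect the fed biofilms to finish with a clearly lower fluorescein/Nile Red ratio than their unfed partners, which should stay near their starting value. As a rough estimate, fed biofilms might reach pH 5 to 6, giving around half the unfed ratio or less, depending on biomass, buffer capacity and your calibration. I would book the microscope as planned.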